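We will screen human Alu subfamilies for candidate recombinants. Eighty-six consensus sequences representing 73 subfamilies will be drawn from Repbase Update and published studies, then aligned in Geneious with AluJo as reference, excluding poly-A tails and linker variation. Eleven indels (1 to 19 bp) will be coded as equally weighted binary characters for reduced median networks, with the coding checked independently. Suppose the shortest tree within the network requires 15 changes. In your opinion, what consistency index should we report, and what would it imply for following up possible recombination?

Each variable binary character needs at least one change, so your minimum is eleven and the tree needs four extra.

Consider how an Alu could acquire those. It is transcribed, reverse transcribed by L1 machinery and inserted, then sits among many similar copies. Template switching during copying, or later gene conversion, can give it another subfamily's marker, but slippage can also create the same short indel independently. Excluding tails and linkers removes the most slippage-prone sequence, and exact recurrence of a long indel is unlikely. Still, only a few repeated short events would explain your excess.

Indels confined to one sequence also raise the index because they cannot conflict. If three were like this, the informative-only value would be 8/12, or 0.67, with the same four extra steps.

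Report a consistency index of 11/15, or 0.73, stating that it includes all eleven characters. This indicates some conflict worth following up, but does not count four recombination events. Identify the characters that change repeatedly and the subfamilies around the network's loops, prioritising long indels. Then check whether their diagnostic substitutions switch from one putative parent to another along the sequence, and whether individual genomic copies show the same mosaic.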